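An agent that cannot reach its target gives the same reading as one that has nothing to act on.

Antibiotics can look useless against bacteria in catheter pieces implanted under a mouse's skin. Tissue plugs the tubes, probably shutting the drug out, and splitting them lengthwise beforehand can reveal its activity.

Likewise, a greasy insecticide can dissolve perfectly in ethanol yet barely harm the citrus psyllids it is dropped on. A trace of surfactant makes it potent, probably by helping it across the insects' waxy coats. Both tests seem to measure delivery along with susceptibility.

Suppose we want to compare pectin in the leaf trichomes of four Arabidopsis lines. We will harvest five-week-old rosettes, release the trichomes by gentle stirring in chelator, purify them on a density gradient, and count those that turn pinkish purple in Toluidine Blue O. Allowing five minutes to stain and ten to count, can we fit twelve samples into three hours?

That timetable assumes quick entry into material we have barely disturbed. Where entry is slow, an early reading misses target that is present. Here the dye is our drug, and the undamaged wall is probably our plug or waxy coat. Most stirred trichomes are still faint at five minutes, even after a gradient, although vortexed ones have coloured. We would undercount positives, and might call the sturdiest line pectin-poor.

This case happens to need no cutting or surfactant, because stirred trichomes stain within an hour. Mix 20 µL of washed suspension with 20 µL of 0.02% dye and allow at least an hour in the dark. Pilot 5, 30, 60 and 120 minutes, choose a time when every line has levelled off, and stagger your tubes so that each gets that incubation.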